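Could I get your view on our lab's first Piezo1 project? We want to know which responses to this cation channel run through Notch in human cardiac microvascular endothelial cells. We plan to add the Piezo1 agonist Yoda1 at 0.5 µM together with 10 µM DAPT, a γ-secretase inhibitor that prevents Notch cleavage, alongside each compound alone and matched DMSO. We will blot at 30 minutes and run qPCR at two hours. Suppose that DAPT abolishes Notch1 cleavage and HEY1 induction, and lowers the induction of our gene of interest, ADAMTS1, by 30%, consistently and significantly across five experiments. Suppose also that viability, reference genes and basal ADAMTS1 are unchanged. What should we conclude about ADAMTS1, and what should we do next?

The tempting reading is that Notch supplies about 30% of the ADAMTS1 response, so let me see what else could produce that result. Toxicity or a normalisation artefact fits poorly with unchanged viability, reference genes and basal expression. Adding DAPT without preincubation could leave an early window for signalling, but the loss of both Notch1 cleavage and HEY1 induction argues that the block was fast enough. Most of the ADAMTS1 induction therefore appears not to need new Notch cleavage.

The missing 30% is harder to assign. γ-Secretase cuts many proteins, so another substrate could be responsible. There is also an earlier assumption to examine, which is that cells receive the same Piezo1 stimulus with and without DAPT. You are adding a fairly hydrophobic compound at twenty times the concentration of a hydrophobic agonist, to a channel sensitive to its membrane surroundings. From what I know of Yoda1, 0.5 µM is generally submaximal, so modest interference could carry straight through to transcription.

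Would your controls reveal that? DAPT alone would not, because the channel is largely unstimulated. HEY1 and Notch1 cleavage would vanish whether or not channel activity also fell, and five repeats would simply reproduce the interference. A somewhat smaller calcium signal could thus explain the whole reduction, with Notch playing no part in ADAMTS1 induction. That is a risk rather than an established effect, but nothing in the design excludes it, and it would affect every response you go on to classify.

I would conclude confidently that ADAMTS1 induction is partly DAPT-sensitive, while leaving Notch dependence open. Next, measure the calcium response to 0.5 µM Yoda1 with DAPT or matched DMSO, using the same medium and simultaneous addition, and a ratiometric indicator that is not saturated. If the response falls, lower Yoda1 alone to match it and see whether ADAMTS1 drops by a similar amount. If calcium entry is intact, or its fall is too small to explain the loss, test the Notch assignment by NOTCH1 knockdown. Start with the calcium measurement, since it could change the interpretation in an afternoon.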